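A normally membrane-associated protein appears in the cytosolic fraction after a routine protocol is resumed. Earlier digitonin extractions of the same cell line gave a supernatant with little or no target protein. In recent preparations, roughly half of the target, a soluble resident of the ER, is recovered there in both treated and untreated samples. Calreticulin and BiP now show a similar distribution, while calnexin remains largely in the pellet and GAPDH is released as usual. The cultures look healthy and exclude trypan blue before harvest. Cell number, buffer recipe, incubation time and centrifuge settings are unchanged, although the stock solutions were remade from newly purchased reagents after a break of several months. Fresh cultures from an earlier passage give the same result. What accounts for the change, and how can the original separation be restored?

The new digitonin is almost certainly extracting more strongly than the old and permeabilizing the ER. Soluble BiP and calreticulin escape with the target, while membrane-anchored calnexin stays behind. Digitonin is a natural product whose purity varies between suppliers and lots, so the same nominal concentration can behave quite differently.

To restore the separation:

- Check the stock calculation and stated purity. Moving from a roughly 50% grade to a high-purity one can double the effective dose, and the old stock may also have partly precipitated.
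- Titrate the new stock at zero, one eighth, one quarter, one half and the full usual concentration, holding cell number, volume, time and temperature constant. Include the old stock if any survives.
- Blot equal cell equivalents of supernatant and pellet. Choose the lowest dose that releases most GAPDH while retaining calreticulin and BiP. Calnexin cannot report this kind of leak.

If leakage persists without digitonin, remake the buffer and check its osmolarity, particularly any dilution from concentrated stocks. If no dose separates the markers, shorten the extraction to five minutes on ice or try another high-purity lot. Streptolysin O is a good fallback.

Once it works, freeze single-use aliquots, reserve that lot, and titrate each replacement. Repeat the recent treatment comparisons, since leakage on this scale would mask any real change.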